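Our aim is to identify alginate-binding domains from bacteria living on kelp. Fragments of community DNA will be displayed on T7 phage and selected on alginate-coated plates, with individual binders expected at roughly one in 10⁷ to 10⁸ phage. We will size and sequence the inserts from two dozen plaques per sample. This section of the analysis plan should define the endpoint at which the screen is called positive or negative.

Set the endpoint at eight rounds, and make no negative call before six. Plaque sampling only finds clones that have become common. On mucin, a fucose-binding T7 clone takes six or more rounds to climb from one in 10⁸ to about 10%, so a customary three- or four-round screen can be working and still look empty.

Because that pace is not established for alginate, the endpoint will be checked against a control. A known alginate binder will be mixed into insertless phage at several dilutions, down to one in 10⁸, and taken through our exact procedure. Plaque PCR after every round will show when it reaches about 10%. Should it never show up, coating, washing and elution will be reviewed before the library is used.

Recurring insert sizes, verified by sequence, will define candidates. A positive call will require binding by the purified protein, since enrichment alone does not prove it.

Fast recovery of the control would not guarantee equally fast recovery of unknown domains. The endpoint therefore stays at round eight and moves later if the control needs longer.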